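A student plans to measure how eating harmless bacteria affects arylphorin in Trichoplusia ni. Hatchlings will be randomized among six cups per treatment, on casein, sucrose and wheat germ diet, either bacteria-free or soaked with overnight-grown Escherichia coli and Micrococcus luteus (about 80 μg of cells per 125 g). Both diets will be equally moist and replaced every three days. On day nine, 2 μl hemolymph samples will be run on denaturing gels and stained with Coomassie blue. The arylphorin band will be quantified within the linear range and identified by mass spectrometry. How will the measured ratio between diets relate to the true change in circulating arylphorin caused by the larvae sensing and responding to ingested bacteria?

Besides microbial signals, the supplemented diet contains extra biomass, and arylphorin is a storage protein that responds to nutrition. However, 80 μg in 125 g is only 0.64 parts per million, in food containing several percent protein. Even thousandfold bacterial growth between changes would give under 0.1% of the diet's mass, built from nutrients already present. A nutritional explanation would require substantial spoilage, which regular replacement limits.

Equal age also need not mean equal stage, and arylphorin rises during feeding and falls around molts. Randomization balances initial differences, but a delay caused by treatment would not cancel and could shift the band appreciably. Such a delay would nevertheless be part of the larvae's response to the bacteria. It would affect the explanation of the change without making the day-nine measurement wrong, and recording mass and instar would help reveal it.

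Equal hemolymph volumes compare concentrations directly, and the same protein binds Coomassie equally in both groups. Within the linear range, the measured ratio should therefore approximate the true fold change in circulating arylphorin on day nine, including any part mediated by altered feeding or development.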